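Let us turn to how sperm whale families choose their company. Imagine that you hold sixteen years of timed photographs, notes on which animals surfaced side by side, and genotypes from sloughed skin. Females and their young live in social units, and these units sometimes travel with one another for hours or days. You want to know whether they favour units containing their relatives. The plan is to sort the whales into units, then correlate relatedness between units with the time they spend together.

Every point in that correlation depends on your unit list, so build it carefully.

Begin, without genotypes, by linking whales identified within two hours of each other in at least two years. This is only a draft, because the rule never forgets. Sixteen years can bind gradually merging units, or matrilines that usually travel apart, with so many links that looking for a single bridge reveals nothing.

Now comes the part that matters most. Open up each draft unit, one well-observed year at a time. Give each pair a half-weight index, 2x/(a+b). Here x is the number of days they shared a coordinated surface cluster, within about 40 metres, while a and b are the days each was identified. Divide the network by eigenvector-based modularity. A value over roughly 0.3 suggests a real division, although whales with absolute eigenvector values below 0.1 are uncertainly placed.

Write down each year's days together and apart for those subsets. Do they go from separate lives to sustained, almost constant company? Then retain the original units and record when they merged. Does association just wander? Then retain one, with its modules labelled.

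With the list settled, test relatedness against shared membership by matrix permutation. Next, within units whose adult females are all genotyped, test it against periods in the same cluster divided by periods when both whales were identified. Zero denominators are missing values. Drop mother-dependent calf pairs, keeping the calves' other pairings, and permute at both two-hour and daily scales. Expect little power in small units. Compare modules with genetic mother-offspring clusters to see whether matrilines explain any pattern.

Finally, run your between-unit permutation test, and repeat it without merging pairs. One related, merging pair can supply nearly the whole correlation.

Remember that no validated cutoff distinguishes merger from fluctuation, so rerun the kinship tests pooled and split. Sparse sightings cannot establish cohesion, and too few cases are known to say how common mergers or subdivision are.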